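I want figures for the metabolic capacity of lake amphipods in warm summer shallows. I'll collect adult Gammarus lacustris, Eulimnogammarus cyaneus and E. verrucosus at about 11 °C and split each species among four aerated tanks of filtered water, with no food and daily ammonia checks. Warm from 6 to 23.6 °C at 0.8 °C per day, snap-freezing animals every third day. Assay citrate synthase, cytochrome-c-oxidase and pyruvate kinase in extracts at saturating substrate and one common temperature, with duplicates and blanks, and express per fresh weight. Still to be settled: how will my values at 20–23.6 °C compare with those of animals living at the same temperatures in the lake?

Let's follow the enzyme from lake to cuvette. It starts in a feeding animal, which we move into filtered water without food. We reach 20 °C after about 18 days and 23.6 °C after 22, so our warmest animals are also our longest starved. Meanwhile, warming roughly triples their maintenance costs. They draw on glycogen, lipid and protein, and make less new enzyme. Ammonia checks won't reveal this.

Could fresh weight cancel the loss? Probably not, because fasting crustaceans tend to replace tissue with water inside the same exoskeleton. Freezing preserves what remains, and our saturating, common-temperature assay faithfully reports the depleted amount. A few days of fasting might be negligible, but three warming weeks could plausibly cost tens of percent, as a rough estimate, rivalling thermal acclimation. Small E. cyaneus may deplete fastest, creating an apparent species difference in heat response.

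We should therefore expect values below those of feeding lake animals, probably most clearly for pyruvate kinase, with no dependable correction factor. We should feed the tanks, sample fed 6 °C controls on the same days, and record protein and dry mass. Animals frozen straight from the warm shallows, wherever each species actually stays there, will give us the direct summer figures.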